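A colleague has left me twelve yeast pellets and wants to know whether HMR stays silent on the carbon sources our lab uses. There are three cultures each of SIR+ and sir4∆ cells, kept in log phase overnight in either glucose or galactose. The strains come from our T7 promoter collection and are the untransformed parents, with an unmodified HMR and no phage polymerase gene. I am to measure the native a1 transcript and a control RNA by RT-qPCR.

Does the night in galactose matter here? It would if galactose were driving production of T7 RNA polymerase and I wanted to know how well chromatin initially resisted it. Long exposure to that enzyme lets transcription escape silencing, so such experiments need growth in raffinose followed by a short induction.

These parents cannot make the enzyme, however. Galactose is just their carbon source, and a1 is read by the cell's own machinery. Established growth on each sugar is exactly the condition my colleague is asking about, so I can use the pellets as they are.

I will extract RNA, treat it with DNase, and run the usual assays alongside reactions without reverse transcriptase. For each sugar, fold repression will be a1/control in sir4∆ divided by a1/control in SIR+, with the variation among cultures shown. I should check that the control RNA behaves consistently across these samples. Because silent a1 may be undetectable, I will also dilute the mutant RNA to find my detection limit and give a lower bound if necessary. I can start the extractions this afternoon.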